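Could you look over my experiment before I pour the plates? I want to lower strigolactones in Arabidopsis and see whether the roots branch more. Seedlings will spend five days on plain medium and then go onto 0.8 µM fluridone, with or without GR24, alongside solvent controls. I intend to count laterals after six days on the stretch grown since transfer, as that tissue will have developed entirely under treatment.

The most important change is to score the older root as well. Your chosen stretch will lose laterals, but the stretch above it should gain them. Pooling the two could erase both effects, and whole-root density would add the complication of slower elongation.

1. Dot the plate at each tip on transfer day, then take daily pictures to establish the timing in your conditions.
2. Around day three or four, measure lengths and count emerged laterals on each side of the dot. Compare each region with the matching control region. Extra laterals above the dot cannot be explained by a smaller denominator.
3. Judge GR24 rescue within each region, and put strigolactone mutants on fluridone. A normal mutant response would argue against your hypothesis. Do likewise for abscisic acid, which also derives from carotenoids.
4. Harvest roots without shoots at 8 to 24 hours for auxin analysis. A passing auxin increase is the likely trigger for the extra branches, and day six would miss it.
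5. Confirm the response with another phytoene desaturase inhibitor.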